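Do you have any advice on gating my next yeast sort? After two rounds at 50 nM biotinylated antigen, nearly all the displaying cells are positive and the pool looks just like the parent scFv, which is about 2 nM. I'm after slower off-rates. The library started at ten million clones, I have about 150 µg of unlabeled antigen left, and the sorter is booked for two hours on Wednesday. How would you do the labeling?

Switch to a kinetic competition sort. At 50 nM, both the parent and anything better are saturated, so you have mostly been selecting for display.

Before Wednesday, measure the parent's dissociation on yeast with a small competition time course. Its half-life could be minutes to an hour or more. Choose a chase that leaves 5 to 10% of its signal, about four half-lives.

Label around 30 million cells with 50 nM biotinylated antigen in 1 mL for an hour. Wash twice, then rotate at room temperature in 2 mL of 200 nM unlabeled antigen to block rebinding. For a 50 kDa antigen, that uses 20 µg, leaving enough for later rounds. Wash cold, stain with streptavidin-PE and your display tag antibody, and keep everything on ice.

Plot antigen against display for singlets and draw a diagonal gate around the best 0.5 to 1%, where identically chased parent is scarce. Include unchased and no-antigen controls. At 5,000 events per second, the sample takes 100 minutes, so arrive with it stained and filtered.

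Regrow and repeat with a longer chase and a 0.1 to 0.2% gate, since a distinct population may take two rounds to appear. If competitor runs short, chase in 50 mL of buffer with a few exchanges, accepting some rebinding.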